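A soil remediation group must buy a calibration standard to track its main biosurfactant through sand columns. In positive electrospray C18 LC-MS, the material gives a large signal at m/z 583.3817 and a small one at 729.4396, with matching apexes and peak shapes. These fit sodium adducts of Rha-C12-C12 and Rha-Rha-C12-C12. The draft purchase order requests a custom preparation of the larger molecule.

**Do the data justify the order?**

They do not. Electrospray can apparently add rhamnose as well as strip it, so the heavier ion need not be the parent.

**Which calibrant is more likely to be needed?**

The mono-rhamnolipid is the provisional choice, because a weak, exactly coeluting partner without its own peak is a suspected artifact.

**What should precede the purchase?**

Evidence for addition is limited and intensity is not proof, so purify the peak and record an HSQC spectrum. A single anomeric correlation near 4.6–4.8 and 99–100 ppm indicates one rhamnose.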